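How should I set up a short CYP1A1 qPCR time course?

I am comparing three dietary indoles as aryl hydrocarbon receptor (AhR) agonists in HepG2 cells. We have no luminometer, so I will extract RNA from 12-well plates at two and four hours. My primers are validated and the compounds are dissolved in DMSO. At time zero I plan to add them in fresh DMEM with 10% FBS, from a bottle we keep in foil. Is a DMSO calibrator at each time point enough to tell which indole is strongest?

Keep those calibrators, but change the liquid you dose in, or they may be induced too. DMEM stimulates AhR, possibly through tryptophan products, and foil does not eliminate this. On a reporter, the background can be hundreds of times that in PBS, and FBS damps it by a different amount each run. CYP1A1 answers to the same receptor, so your fold changes could shrink and wander.

Rinse off the medium and apply non-toxic doses in warm PBS without calcium or magnesium, keeping DMSO at 0.1% everywhere. Set up a second series in undiluted adult human serum, which also has little background. CYP1A1 mRNA responds in both. Use triplicates, include a known agonist, and repeat each condition with the antagonist CH-223191 at 10 µM. Look for detachment before extracting.

Calculate ΔCt as CYP1A1 Ct minus reference Ct. Subtract the mean vehicle ΔCt for the same time and fluid to get ΔΔCt, then report 2^(−ΔΔCt). Name a winner separately for each fluid, since they may disagree.

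Don't assume the reporter's effect size carries over to mRNA. Measure yours by including vehicle wells in DMEM with FBS, with and without antagonist.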